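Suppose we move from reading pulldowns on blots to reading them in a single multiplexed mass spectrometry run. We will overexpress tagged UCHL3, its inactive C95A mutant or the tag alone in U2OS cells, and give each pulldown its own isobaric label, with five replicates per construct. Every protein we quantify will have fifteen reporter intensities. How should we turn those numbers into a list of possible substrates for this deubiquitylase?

You make two comparisons: the wild-type channels against the tag channels, and the mutant channels against the tag channels. Start with twofold enrichment at a 5% false discovery rate, and accept a protein if it passes either one.

Many of you wanted to divide mutant by wild type, expecting a dead enzyme to hold on to its substrates. Think about what that does to Ku80. UCHL3 removes ubiquitin from Ku80 in vitro, and the overexpressed wild-type enzyme pulls it down from U2OS cells. C95A brings down none that an immunoblot can detect. Your ratio would reject a good candidate, and a better instrument won't rescue it, since the difference is already there on the beads.

Now, we know this for one mutant in one cell line, and whether Ku80 is a substrate inside cells remains unsettled. Binding only earns a protein an enzyme assay, in which you incubate its ubiquitylated form with GST-UCHL3 or GST and blot for ubiquitin loss. So send the wild-type binders on to that assay, however weak their mutant channels look.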